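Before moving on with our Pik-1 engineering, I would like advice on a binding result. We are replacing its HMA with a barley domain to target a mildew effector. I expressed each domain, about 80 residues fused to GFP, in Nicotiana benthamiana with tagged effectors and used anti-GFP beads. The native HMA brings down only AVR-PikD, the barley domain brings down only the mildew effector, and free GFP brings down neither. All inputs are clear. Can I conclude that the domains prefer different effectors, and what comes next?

Yes, the straightforward reading is right. Co-IP becomes misleading after a domain swap when the bait is a whole receptor, because the original effector can stay associated through the regions that were never replaced. Your baits are just the small domains on GFP. There is no remaining receptor to hold an effector, and deleting the domain from your bait would leave the free GFP that you have already tested. This blot needs no further deletion construct.

Finish it as you would any interaction experiment.

1. Repeat the full set in independent infiltrations, keeping extraction and washing the same across samples.
2. Check that both fusions are intact and recovered on the beads in similar amounts. A missing prey band means little if its bait was poorly captured.
3. Keep effector inputs comparable, lowering the Agrobacterium density for any effector that accumulates much more than the other.
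4. Include a stable prey confirmed not to bind the barley domain, to check that this bait is not generally sticky. An interface mutant qualifies only after you have verified its loss of binding in vitro.
5. Purify the domains and effectors and test the four pairings by analytical gel filtration, or by calorimetry if you want affinities. Leaf proteins can bridge a co-IP, and weak interactions can be lost in the washes, so this is how you establish direct binding.
6. Present inputs and eluates together, and state that the two domains associate with different effectors in plant extracts under your conditions.

Then go ahead with the barley domain. Whether it confers recognition inside Pik-1 is a separate question for the assembled receptor, which you will answer by scoring cell death with the helper, including no-effector and no-helper controls. Your present conclusion about the domains does not depend on that outcome.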